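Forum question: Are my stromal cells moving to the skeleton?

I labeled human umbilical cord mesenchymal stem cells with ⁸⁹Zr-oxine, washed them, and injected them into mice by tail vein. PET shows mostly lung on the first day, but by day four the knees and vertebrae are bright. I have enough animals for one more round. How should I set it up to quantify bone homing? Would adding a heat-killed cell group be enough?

Best answer: No. Dying cells release ⁸⁹Zr, which circulates and lodges in bone. Killed cells reveal that false signal but cannot remove it. Get the metal excreted by giving deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until the last scan. Start early, because deposited zirconium is hard to retrieve. Keep an unchelated group, since the difference estimates the removable background. Live cells appear to keep their label, but evidence is limited, so compare retention in chelator and buffer. If you switch to ⁶⁸Ga, use deferiprone instead.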